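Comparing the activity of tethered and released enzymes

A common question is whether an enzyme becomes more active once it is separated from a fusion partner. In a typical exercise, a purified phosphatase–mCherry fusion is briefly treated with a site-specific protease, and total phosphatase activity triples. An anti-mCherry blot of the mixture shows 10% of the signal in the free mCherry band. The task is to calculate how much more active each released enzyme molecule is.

If total activity rises R-fold when a fraction f is cleaved, activation per molecule is A = 1 + (R − 1)/f. The answer thus depends heavily on f. Inserting 0.10 gives 21-fold activation, whereas 0.50 gives only fivefold.

Either fraction could lie behind this blot, because free mCherry may be detected far less efficiently than the fusion. Establish f before calculating A. On the sample membrane, include equal amounts of completely digested and undigested fusion, and define k as the former's product signal divided by the latter's precursor signal. For a mixture with product signal P and precursor signal U, use f = P/(P + kU).

Then probe for the phosphatase half, and compare the result with a measurement that involves no membrane, such as precursor loss on an equally loaded Coomassie gel.

This under-detection is not widely characterized, so k must be determined locally, and a value near 1 justifies the raw ratio. An activation factor based on an unchecked mCherry ratio should be regarded as possibly several times too large.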